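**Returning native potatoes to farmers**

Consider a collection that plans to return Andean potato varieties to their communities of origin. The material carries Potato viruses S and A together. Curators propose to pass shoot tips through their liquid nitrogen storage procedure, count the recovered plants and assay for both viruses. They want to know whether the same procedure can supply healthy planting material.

Ordinary cryotherapy sometimes removes virus A, but should be expected to leave virus S, despite reported exceptions in an occasional cultivar. Prolonging exposure to the vitrification solution PVS2 to 135 minutes before freezing yields a rare clean plant, on scant evidence, and forfeits at least nineteen tips in twenty.

Pretreatment is far more productive. Four weeks on 100 mg/L ribavirin, followed by an hour in PVS2 and freezing, frees most regenerants of virus S, although only about 10–30% of tips regrow. Curators should take this route and distribute only lines negative for both viruses at three months and after three more in the greenhouse.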